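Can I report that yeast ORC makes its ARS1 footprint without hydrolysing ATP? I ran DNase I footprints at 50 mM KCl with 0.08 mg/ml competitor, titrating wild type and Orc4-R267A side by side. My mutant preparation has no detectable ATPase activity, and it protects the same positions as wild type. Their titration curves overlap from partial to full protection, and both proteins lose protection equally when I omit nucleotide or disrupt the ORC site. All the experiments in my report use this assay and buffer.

Yes, that is the right reading for these conditions.

This mutant causes trouble when its own binding defect is mistaken for an effect of blocking hydrolysis. That happens in more demanding gel shifts, around 150 mM KCl and 0.3 mg/ml competitor, where ATP no longer stimulates its binding. In that setting you would suppress hydrolysis by giving wild-type ORC ATPγS.

The deciding fact here is that your titrations overlap even at partial protection, in the very assay you are reporting. Saturating protein is therefore not hiding weak affinity. Your controls also show that the mutant's binding still depends on nucleotide and on the ORC site, so there is no binding deficit to misinterpret.

Go ahead with the ordinary analysis. Normalise each protected band to an unprotected band in its lane, calculate protection as 1 − (signal with ORC/signal without ORC), and plot that against ORC concentration. Show both curves beside the ATPase measurements, give the salt and competitor concentrations, and state that forming the footprint does not require hydrolysis under those conditions.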